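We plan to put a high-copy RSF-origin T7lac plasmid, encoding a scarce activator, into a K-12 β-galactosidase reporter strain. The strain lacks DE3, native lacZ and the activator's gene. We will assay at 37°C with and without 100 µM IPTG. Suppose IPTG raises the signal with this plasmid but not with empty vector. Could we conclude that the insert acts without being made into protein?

**Best answer:** The usual worry would be IPTG inducing the cell's own β-galactosidase, but your strain has none.

Your inference treats a missing helper as proof of a missing product. Activities deprived of their helper often continue feebly, and abundance makes up the difference. An overexpressed, hyperactive RNA-editing enzyme, for example, still edits a reporter when its guide RNA is left out.

You have many gene copies, probably read at a low rate by host polymerase, and an activator that works in small amounts. You could therefore call the effect protein-independent when the protein is causing it.

So no. A high-copy T7lac plasmid can give IPTG-adjustable expression above native levels without T7 polymerase, and your result would fit that. Before any subcloning, grow the same transformants at 0, 3, 5, 10, 15 and 100 µM IPTG. Harvest at OD600 0.6 and immunoblot with a specific antibody, including wild type. Use empty vector as the protein-free control, since uninduced cells may contain activator. If the band rises with dose, pick a modest level from the blot for your assays.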